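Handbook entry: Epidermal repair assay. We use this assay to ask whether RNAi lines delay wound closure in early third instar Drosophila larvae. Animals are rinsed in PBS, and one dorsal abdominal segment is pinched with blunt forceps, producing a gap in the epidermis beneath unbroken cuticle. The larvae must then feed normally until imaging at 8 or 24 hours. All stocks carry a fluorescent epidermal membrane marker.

The cuticle stays unbroken in this assay. When a needle pierces a larva in PBS, body pressure regularly drives out gut and fat body, which is why punctures are made under mineral oil. A pinch gives the organs no exit, so use ordinary aqueous handling.

1. Rinse age-matched larvae in PBS, because adhering food obscures the segments and spoils your grip.
2. Immobilize them briefly, treating every genotype alike so that handling does not bias the comparison.
3. Pinch the same dorsal segment with consistent force and duration, since starting wound size affects closure time.
4. Inspect each animal and discard any accidentally torn ones, which have received a different kind of injury.
5. Image a few from each line promptly to establish the initial gap size.
6. Put the rest on fresh food, alongside unpinched siblings handled identically, so that starvation does not confound repair.
7. Measure the remaining gap at 8 or 24 hours with genotypes concealed, so that expectations do not influence scoring.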